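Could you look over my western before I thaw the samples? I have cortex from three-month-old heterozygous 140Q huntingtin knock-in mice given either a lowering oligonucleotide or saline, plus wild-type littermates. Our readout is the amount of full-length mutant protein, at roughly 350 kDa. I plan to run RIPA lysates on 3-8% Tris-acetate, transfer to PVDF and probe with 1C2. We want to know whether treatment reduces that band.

Your plan suits this target. I would change it if you were measuring exon 1-sized mutant huntingtin at endogenous levels, which 1C2 can miss and PVDF can lose. That job calls for mEM48 on nitrocellulose, with a repeat-matched exon 1 control, because a 140Q fragment runs near 50 kDa on Tris-glycine gradients but can approach 100 kDa on Tris-acetate. Laboratories report mixed results with the fragment, so you would need to check those choices on your own controls.

You are measuring the full-length protein, however, which 1C2 detects and PVDF retains. Go ahead as usual.

1. Load equal protein, with treated, saline and wild-type samples on each gel.
2. Use a transfer suited to large proteins, and check it with a total protein stain.
3. Probe with 1C2, and confirm that the mutant band appears in saline-treated knock-ins but not in wild type.
4. Establish the linear range with a dilution series.
5. Normalize to total protein, and compare the groups with each mouse as one replicate.

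Report the result specifically as a change in full-length mutant huntingtin.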